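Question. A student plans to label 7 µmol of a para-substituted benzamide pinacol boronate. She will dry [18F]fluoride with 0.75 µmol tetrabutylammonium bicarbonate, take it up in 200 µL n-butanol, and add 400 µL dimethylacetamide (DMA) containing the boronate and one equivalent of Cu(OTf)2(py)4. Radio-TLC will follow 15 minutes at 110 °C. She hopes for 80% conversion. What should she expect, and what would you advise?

Model answer. Excess base is the familiar threat to copper-mediated labeling, but 0.75 µmol is an amount that this chemistry tolerates.

More significant is that a metal with two reaction partners is introduced to one before the other. Order of contact can determine which species are present when heating begins, so identical ingredients need not give identical yields. Which order is best has to be learned by experiment.

In this reaction, fluoride should meet copper first, probably because a preformed copper–fluoride complex eases transmetalation. Her shared DMA solution omits that stage. She should expect something nearer 40% than 80%, and might wrongly decide that her benzamide needs a higher loading. The estimate is tentative, since the evidence comes from a single unhindered substrate.

Before spending more precursor, she should pre-stir the [18F]TBAF with copper, which can about double conversion at this scale. She should split the DMA, using 100 µL for the copper complex (about 4.9 mg) and 300 µL for the boronate. Only the copper solution goes into the fluoride at first. After 5 minutes of stirring at room temperature, she should add the boronate and heat as planned, running replicates of both orders to establish the gain for her compound.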